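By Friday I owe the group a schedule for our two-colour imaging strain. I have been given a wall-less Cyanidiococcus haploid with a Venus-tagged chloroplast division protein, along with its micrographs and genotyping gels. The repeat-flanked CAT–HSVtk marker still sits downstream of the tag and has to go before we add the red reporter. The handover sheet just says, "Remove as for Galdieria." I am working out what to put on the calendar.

I can't assume that an HSVtk drug carries across genera. Galdieria's ganciclovir would leave marked Cyanidiococcus multiplying, with little enrichment for excision. So on day 0, I drop chloramphenicol and add floxuridine (5-fluoro-2′-deoxyuridine) at 10 µg/mL in acidic liquid medium. On day 7, I look for widespread death in the tagged line and survival in wild type, against drug-free controls. That also checks whether conditions from a single background suit ours. Around day 21, I expect regrowth, which I'll clone and test for cassette loss by PCR and renewed chloramphenicol sensitivity.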